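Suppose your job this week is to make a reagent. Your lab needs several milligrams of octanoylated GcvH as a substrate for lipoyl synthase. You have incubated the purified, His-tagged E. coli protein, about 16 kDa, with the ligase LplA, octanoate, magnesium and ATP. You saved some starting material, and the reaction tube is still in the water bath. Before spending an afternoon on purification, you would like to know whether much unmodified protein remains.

Take a few microlitres, stop them in SDS loading buffer at 1× final, and run a plain 12% SDS gel. Load the starting material, the reaction, a mixture of the two and a control incubated without ligase.

Some of you will object that 126 daltons is less than one percent of this protein. Your arithmetic is right, but it assumes that mobility follows mass. Small acidic proteins bind SDS poorly and break that rule. Octanoylated GcvH forms its own band, and that band lies below the starting material. The reason might be detergent binding, charge or shape, and it remains unproven. Which enzyme attached the chain makes no difference, since the product is the same molecule.

Would a native gel be safer? At 12%, expect it to separate the pair less clearly.

So adjust the load and run length until your mixed lane shows two bands, then look at the reaction lane. A lingering upper band means unfinished conversion. If you see only the lower one, go ahead and purify, and confirm by intact mass, because this readout is qualitative.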